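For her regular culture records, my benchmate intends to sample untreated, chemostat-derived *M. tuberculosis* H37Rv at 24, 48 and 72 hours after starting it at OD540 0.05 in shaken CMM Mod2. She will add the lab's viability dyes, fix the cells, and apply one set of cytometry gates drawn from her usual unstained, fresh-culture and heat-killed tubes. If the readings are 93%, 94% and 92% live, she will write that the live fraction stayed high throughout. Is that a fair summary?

It is a fair summary, and her routine needs no changes.

Culture age complicates this measurement once the flask is more than about four days old. In H37Rv grown this way and stained with calcein violet-AM and Sytox green before fixation, the calcein-only share then declines, mostly because cells begin to carry both signals. The decline starts even as colony numbers increase. Someone following a culture for a week could therefore be wrong to assume that its early live fraction still applied, or to blame a later drop on a treatment.

Her last sample is taken at 72 hours, so the whole series falls before that shift, whatever drives it. Young cultures in this system read about 90–95% calcein-only, and all three of her supposed values lie in that range. There would be no low baseline to investigate. She also adds the dyes before the fixative and draws her gates from the appropriate tubes.

She should run the three samples as planned and, with those readings, record that the culture remained 92–94% live through 72 hours.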